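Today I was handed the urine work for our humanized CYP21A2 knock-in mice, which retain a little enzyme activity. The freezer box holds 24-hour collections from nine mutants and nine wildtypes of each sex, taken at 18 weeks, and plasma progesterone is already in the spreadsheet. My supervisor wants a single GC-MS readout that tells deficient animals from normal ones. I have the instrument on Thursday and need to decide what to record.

My instinct is pregnanediol, but that assumes human metabolism, and mice hydroxylate much further. Tetrahydrocorticosterone would cover only females, since even wildtype males show none. For both sexes, I need tetrahydroprogesterone plus three hydroxyls, probably at 6, 11 and 16.

I'll record full scans of methyloxime-trimsethylsilyl derivatives and look within each sex for mutant enrichment at the calculated m/z 683, 652 and 562. Tetrahydrocortisol shares those ions, so I'll inspect retention index and whole spectra. The evidence is narrow, so I'll label the assignment tentative and check it against our progesterone values.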